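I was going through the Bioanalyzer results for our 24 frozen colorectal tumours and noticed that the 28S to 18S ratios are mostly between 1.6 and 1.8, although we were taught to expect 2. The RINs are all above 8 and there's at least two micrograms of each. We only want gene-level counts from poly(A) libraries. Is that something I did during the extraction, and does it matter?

It's unlikely that you did anything wrong, and it won't matter for your libraries. Ratios of 1.6 to 1.8 with RINs above 8 are good results for frozen colorectal tumours, and I would go ahead with all 24.

The textbook value of 2 is most often seen in RNA from cultured cells, and surgical tissue commonly falls short. The 28S RNA is longer and more easily nicked than the 18S, so it drops a little during the time between clamping the blood supply and freezing the specimen. The ratio also depends on where the software draws the baseline and peak boundaries. The RIN uses much more of the trace and is the better guide.

Poly(A) selection needs reasonably intact RNA because broken transcripts give coverage biased towards the 3' end, but the usual requirement is a RIN of at least 7 or 8, which you meet. You also have plenty of material, as standard stranded mRNA kits work comfortably with 100 ng to 1 microgram.

I would use the same input for every sample, say 500 ng measured by Qubit, and keep the remainder at minus 80 in a separate tube. Include a DNase treatment if your extraction didn't have one. Prepare all 24 libraries together if you can, or spread your comparison groups evenly across batches, and sequence them as one pool. Around 20 to 30 million reads per sample is enough for gene-level counts.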